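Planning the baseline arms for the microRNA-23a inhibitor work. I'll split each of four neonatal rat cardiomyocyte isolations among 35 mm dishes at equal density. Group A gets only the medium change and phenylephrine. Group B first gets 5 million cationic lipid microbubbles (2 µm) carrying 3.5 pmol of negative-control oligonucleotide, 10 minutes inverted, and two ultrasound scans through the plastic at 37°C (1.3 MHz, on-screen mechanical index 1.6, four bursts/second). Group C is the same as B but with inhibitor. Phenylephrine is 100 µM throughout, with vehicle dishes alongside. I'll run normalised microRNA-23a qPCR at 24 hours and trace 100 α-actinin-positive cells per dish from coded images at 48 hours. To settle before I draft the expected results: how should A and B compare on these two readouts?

A mechanical index of 1.6 at 1.3 MHz means a nominal peak negative pressure of about 1.8 MPa, enough to collapse bubbles that inversion has brought against the cells. Some myocytes will probably die. Would that separate B from A? At typical plating densities there are roughly five to ten bubbles per cell, the pulses are brief, and the bubbles are destroyed in the first bursts that reach them, so injury should be local and short-lived. Small membrane pores reseal within seconds to minutes, while lethally damaged cells detach and wash away well before sampling. Normalised qPCR and area per traced cell both describe the survivors, so losing a minority hardly moves either. It would take wholesale thinning of the monolayer to alter the phenylephrine response, which is unlikely here and would be obvious in the images.

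The control oligonucleotide has no target, so A and B should be about the same on both readouts, with higher microRNA-23a at 24 hours and larger cells at 48 hours than their vehicle dishes. C against B then measures the inhibitor's effect.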